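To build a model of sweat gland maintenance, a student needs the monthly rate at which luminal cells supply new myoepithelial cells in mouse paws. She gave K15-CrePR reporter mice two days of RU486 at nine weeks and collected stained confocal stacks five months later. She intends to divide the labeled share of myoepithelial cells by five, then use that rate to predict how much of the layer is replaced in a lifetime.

A myoepithelial cell can carry label for three reasons. It may trace back to direct labeling during dosing (D), to leaky recombination (L), or to a labeled luminal ancestor (C). The endpoint share is roughly D + L + C, and only C belongs in the rate.

Adult K15-CrePR induction marks both layers, even in two days, and myoepithelial cells persist for months. D could therefore explain her entire signal, making the model predict replacement where none occurs.

She can minimize D by dosing a new cohort daily on postnatal days 5–9, when K15 appears luminal-selective. At day 22, labeled myoepithelial cells divided by all labeled coil cells should be near zero, with luminal labeling well above vehicle levels. Littermates then age without RU486. Subtracting the baseline share and the leak in separately housed, age-matched vehicle controls estimates C. She should fit a rate only if a clear excess remains, allowing for incomplete luminal labeling.

Because findings differ across laboratories, she should also compare early and adult induction using one reporter.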